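# Record both the first rotation and the fall on the rotarod

When you compare mouse genotypes on an accelerating rotarod, the difference can arise mainly after the first passive rotation, in which a mouse clings to the rod for a full turn. Young adult Myt1l+/- mice on a C57BL/6N background fall sooner than wild-type littermates and ride fewer turns, yet show no detectable difference in time to first rotation. This holds at both 4–40 and 8–80 rpm over 300 seconds. Ending trials at the first rotation would miss this phenotype. Timing only falls detects it, but invites an unsupported diagnosis of poor coordination.

## Why the endpoints disagree

The endpoints can disagree because fall latency adds two phases together: time before the first rotation and time after it. The Myt1l deficit probably reflects reduced ability or motivation to stay on the rod. Low muscle tone is one possible explanation, and greater body weight is another.

## What to do

1. Note the time of the first complete passive rotation, leaving the mouse on the rod and the timer running.
2. Continue until a fall or 300 seconds. Record that time and the number of rotations, marking trials with none.
3. Compare groups at both endpoints, using the trial's end for both if the mouse never rotates. An equal gap at both arises before clinging. A gap that opens only afterward requires fall latency to detect it.
4. Before calling the first phase unaffected, check that its confidence interval excludes a meaningful deficit.

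This tells you when the gap arises, but does not identify its cause, since poor balance after a rotation could also bring earlier falls. If a late gap vanishes among same-sex mice of similar weight, suspect weight. If it persists, test grip and beam walking before naming a cause.

## How far this reaches

Don't assume that the Myt1l pattern carries over to other lines, strains, ages, rods or fixed-speed tests. Check first by rescoring videos that continue past the first rotation, or running three trials daily, at least 60 minutes apart, for two days. The Myt1l gap is clearer on day two, so one session may mislead.

## When one endpoint is enough

Fall latency alone is enough if both groups almost never rotate, or if you claim only reduced overall rotarod performance. Stopping at the first rotation is right if your question and conclusion concern only how long mice keep pace. Otherwise, record both times and the rotation count in the same trial, and report where the groups diverge.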